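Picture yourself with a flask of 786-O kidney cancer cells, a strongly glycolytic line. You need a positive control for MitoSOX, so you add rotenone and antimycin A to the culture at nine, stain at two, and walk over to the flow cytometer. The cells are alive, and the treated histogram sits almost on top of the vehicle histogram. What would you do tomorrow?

You're tempted to add more drug, but even high doses can fail here. Take away the glucose, which is probably keeping the antioxidant defenses running. Rinse twice, then give 0.5 micromolar rotenone and 100 micromolar antimycin, or less if less works, in glucose-free DMEM with dialyzed serum for four to six hours. Either stress alone may do little, while together they can push that peak far to the right. Not every lab finds this, so check yours. Run drugs and vehicle, with and without glucose, and compare the live-cell medians.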